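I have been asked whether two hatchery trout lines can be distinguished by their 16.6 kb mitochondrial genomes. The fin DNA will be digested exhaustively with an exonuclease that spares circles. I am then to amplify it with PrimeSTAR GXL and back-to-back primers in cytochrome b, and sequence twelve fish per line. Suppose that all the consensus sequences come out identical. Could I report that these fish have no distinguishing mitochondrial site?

Nuclear copies of mitochondrial genes would be most people's first worry, but the exonuclease should remove that linear DNA.

What bothers me is claiming identity over a whole molecule when every sample receives the same oligos. Primers are built into the product, so samples come to look alike wherever those primers bind. Here about 50 bases of cytochrome b would agree automatically. I could report identity only outside them, and might miss the one marker that the hatchery needs.

There is a way to get those bases from a single pair. On 8-11 kb circles, GXL with inward-facing primers spanning about 130 bp makes the entire circle plus the overlap, despite competition from the short amplicon. It is only slightly less efficient than outward priming, and each binding site appears again inside the product. Since the mechanism is unknown and my circle is larger, I can only suspect that it will work here.

I'll pilot such a pair on one fish, with the outward pair as a control, titrating template and extending for longer than the usual two minutes. Success should give a band near 16.7 kb above the short one on a 0.7% gel. If it does, I'll purify that band from every fish, trim the terminal primers and call their sites from reads reaching beyond the primers' 5′ ends.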